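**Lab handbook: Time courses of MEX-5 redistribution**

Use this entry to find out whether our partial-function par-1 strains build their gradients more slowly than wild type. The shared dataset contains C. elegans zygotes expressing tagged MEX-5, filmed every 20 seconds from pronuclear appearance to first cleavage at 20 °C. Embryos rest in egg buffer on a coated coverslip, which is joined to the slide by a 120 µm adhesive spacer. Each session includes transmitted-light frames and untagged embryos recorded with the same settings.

Analyze these movies in full, including those that start with very young zygotes.

1. **Confirm the mount in the session record.** On agarose pads, pressure during polarity establishment can make weak mutants variable, so pad experiments admit only embryos already at pronuclear migration or later when covered. Our chamber is about four times as deep as an embryo is thick. It does not compress them, so that restriction does not apply.

2. **Apply ordinary quality checks without knowing the genotype.** Remove embryos that are damaged, badly tilted or out of focus, because their intensities are unreliable. Keep healthy embryos with shallow gradients, since that may be the phenotype.

3. **Set nuclear envelope breakdown as time zero.** Recordings begin at slightly different ages, and a shared landmark makes them comparable. Mark pronuclear meeting too, to reveal differences in developmental pace.

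4. **Extract a midplane profile from each frame.** Average across a wide stripe down the long axis to reduce noise. Scale position from zero to one so that embryos of different lengths line up.

5. **Calculate (A − B)/(P − B).** A and P are mean intensities in fixed anterior and posterior windows, and B comes from untagged embryos. Leaving background in would pull the ratios toward one, the value for no gradient.

6. **Estimate a rate for each embryo.** Fit the slope of ratio against time over a predefined interval in the rising phase. Use the same interval for all strains, and leave mitosis out of the fit because weak gradients can fade then.

7. **Compare strains with embryos as the replicates.** Successive frames are not independent. Show the individual curves, and report the mean and spread of both the slopes and the ratios at time zero. Together, these help distinguish a gradient that forms slowly from one that levels off early.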